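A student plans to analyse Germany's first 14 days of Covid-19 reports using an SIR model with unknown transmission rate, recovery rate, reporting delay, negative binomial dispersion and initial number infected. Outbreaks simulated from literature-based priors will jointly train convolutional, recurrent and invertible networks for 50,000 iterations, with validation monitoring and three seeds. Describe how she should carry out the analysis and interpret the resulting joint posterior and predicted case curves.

Imagine that her losses converge and all three seeds agree, yet her conclusion is wrong. One suspect is that fourteen early counts cannot identify five parameters. They mainly constrain growth, which is transmission minus recovery, while delay trades off against initial infections. Could those loose parameters corrupt the rest? The network would have to mishandle their dependence badly, which is unlikely in five dimensions with this much training. It learns from simulations in which they all vary, so it should return broad or correlated distributions where information is lacking. Fixing them arbitrarily would be more likely to create false precision.

The step that simulated validation cannot see is the link between infections and real reports. Expanding testing or imported cases could look like transmission in every seed. As a rough scale, a doubling of detection over the fortnight would add 0.05 per day to growth of perhaps 0.2 to 0.3. That would qualify the estimate without overturning rapid early growth. Weekday effects should mostly appear as extra dispersion.

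She can go ahead. She should check that prior simulations cover the German counts, then train the convolutional filter, recurrent summary and invertible posterior network together, preprocessing simulated and real series identically. On fresh simulations she should check parameter recovery and interval coverage, then draw several thousand samples given the real data and plot marginals against priors, along with pairwise distributions. Expect well-constrained growth, positively correlated transmission and recovery rates, some information on dispersion, and recovery and delay close to their priors. The reproduction number, calculated for each draw, will depend on the recovery prior. Passing whole joint draws through the simulator, including reporting noise, should give bands that follow the counts and widen beyond day 14. That fit supports the description of reported growth, while any extrapolation assumes unchanged behaviour and testing.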